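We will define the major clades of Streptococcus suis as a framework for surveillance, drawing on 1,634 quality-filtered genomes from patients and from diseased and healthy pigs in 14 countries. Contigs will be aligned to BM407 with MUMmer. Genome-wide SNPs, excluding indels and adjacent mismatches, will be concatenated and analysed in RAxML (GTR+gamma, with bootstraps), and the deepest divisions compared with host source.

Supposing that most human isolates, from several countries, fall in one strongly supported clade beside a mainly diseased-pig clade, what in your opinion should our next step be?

Let's start with what could make that branch misleading. S. suis recombines freely, while RAxML fits one history to every site. Bootstraps won't warn us, because with this many SNPs they saturate near 100% even when histories conflict.

So we put the competing signals side by side. The genome is about 2 Mb, and if major lineages differ by roughly 1–3%, tens of thousands of SNPs separate them. A 10 kb import from a donor 2% divergent brings about 200 SNPs, and a capsule-sized block brings perhaps 500. That can swamp the hundreds of mutations separating close relatives, disturbing fine branching and dates. To manufacture a major clade, though, we would need hundreds of kilobases shared consistently across otherwise unrelated isolates. Scattered imports mostly blur groups, and the simpler explanation is common descent, especially as human disease is already known to concentrate in a few clonal complexes. The order of the deep branches is less secure than their membership, so we shouldn't claim that one clade arose from its neighbour.

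Could we merely be seeing geography? A local clone could dominate one country's patients, but here patients from several countries group together. Uneven sampling may alter the apparent strength of the association, but it is unlikely to have created the group.

We should therefore accept this as a working human-associated clade and move on to making it detectable. Our next step is to compare gene content and SNPs across the clades, choose a few stable markers present throughout this one and absent elsewhere, and validate them on independent patient and pig isolates. Checking that the supporting SNPs are spread around the chromosome is a cheap part of that work. Recombination masking can wait until we need dates or transmission routes within the clade.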